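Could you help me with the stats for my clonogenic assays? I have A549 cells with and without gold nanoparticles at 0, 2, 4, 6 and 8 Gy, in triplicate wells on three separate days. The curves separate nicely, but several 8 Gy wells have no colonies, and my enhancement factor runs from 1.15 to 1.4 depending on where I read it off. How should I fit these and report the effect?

Fit the linear-quadratic model directly to the colony counts, keeping the zeros, since dropping them biases survival upward. An enhancement factor that varies along the curve is normal when particles change alpha and beta differently.

1. Use a quasi-Poisson regression, which allows for extra scatter. Sum counts and cells seeded across each triplicate, since your independent replicates are the three days. In R, use glm(colonies ~ day*gold + (dose + I(dose^2))*gold + offset(log(seeded)), family = quasipoisson), with day and gold as factors. The intercepts handle plating efficiency, including any toxicity from gold alone.

2. Test the two gold-by-dose terms together with an F test, rather than testing each dose.

3. Report one main enhancement factor, conventionally the control dose divided by the gold dose at 10% survival. Calculate it for each day, then give the geometric mean and a 95% t interval from the log ratios.

4. Add alpha, beta and survival at 2 Gy, and plot each day's points. For a whole-curve summary, use the ratio of mean inactivation doses (the areas under the curves on linear axes).

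If beta comes out negative, fix it at zero. Refit without 8 Gy to check that the conclusion holds, and next time seed that dose at two densities, around 5,000 and 10,000 cells per well.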